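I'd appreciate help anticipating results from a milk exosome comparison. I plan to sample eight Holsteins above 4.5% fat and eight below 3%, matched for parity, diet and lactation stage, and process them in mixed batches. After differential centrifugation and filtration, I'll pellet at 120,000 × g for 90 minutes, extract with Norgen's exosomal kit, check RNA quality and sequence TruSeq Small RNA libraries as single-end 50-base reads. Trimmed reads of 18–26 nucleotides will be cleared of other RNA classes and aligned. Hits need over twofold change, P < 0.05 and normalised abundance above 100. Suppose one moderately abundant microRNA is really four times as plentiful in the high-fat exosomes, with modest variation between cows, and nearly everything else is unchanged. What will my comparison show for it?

The obvious expectation is that this microRNA will come out about four times higher in the high-fat group, a log2 fold change near 2. With eight cows per group and modest variation, that should comfortably clear your twofold and P-value thresholds, and a moderately abundant species should pass the abundance filter too.

What could undo this is distortion between the RNA and the final counts. TruSeq adapter ligation favours some sequences over others, sometimes greatly, and extraction, PCR and read filtering add their own preferences. To change your result, however, these would have to treat the same sequence differently in the two groups. If this microRNA is captured at a fifth of the efficiency of another, that applies to every cow, and the fourfold ratio survives. All your samples go through one protocol, and mixed batches keep processing differences from lining up with fat content. The bias limits how well you can rank different microRNAs within a sample, which your comparison doesn't require. Normalisation should also be stable, because one moderately abundant species barely moves the library total when nearly everything else is unchanged.

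The straightforward expectation therefore holds. Most other microRNAs should cluster around no change, and this one should stand out as a clear hit enriched in the high-fat exosomes, with an estimated difference of roughly three- to fivefold and a P value well below 0.05.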